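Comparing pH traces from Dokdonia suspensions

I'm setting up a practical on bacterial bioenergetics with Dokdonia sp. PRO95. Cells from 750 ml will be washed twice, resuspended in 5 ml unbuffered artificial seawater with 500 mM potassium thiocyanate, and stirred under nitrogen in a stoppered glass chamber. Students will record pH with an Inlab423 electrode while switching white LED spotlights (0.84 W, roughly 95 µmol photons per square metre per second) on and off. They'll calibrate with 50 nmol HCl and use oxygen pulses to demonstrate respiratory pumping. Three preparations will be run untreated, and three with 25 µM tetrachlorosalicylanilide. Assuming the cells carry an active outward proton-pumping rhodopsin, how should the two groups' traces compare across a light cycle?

Untreated suspensions should acidify when the light comes on, level off as leakage balances pumping, and drift back towards baseline in darkness. Permeant thiocyanate dissipates the opposing membrane voltage, allowing more net proton export. Tetrachlorosalicylanilide carries protons straight back across the membrane, so it should largely abolish the response.

Could light acting on the electrode mimic this? Silver/silver chloride elements can be photosensitive, and warming shifts pH readings. However, this LED light is only roughly 5% of full sunlight, with little ultraviolet or infrared, and the dense, stirred suspension shades the tip and spreads any heat. Any residual artefact would also appear in both groups, so it could not create a difference that depends on the protonophore.

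The expected contrast therefore holds. The three untreated preparations should show a reversible, light-driven fall in pH, which students can convert to nanomoles of protons using the HCl pulse. The three treated preparations should stay nearly flat, with their oxygen-pulse responses strongly suppressed too.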